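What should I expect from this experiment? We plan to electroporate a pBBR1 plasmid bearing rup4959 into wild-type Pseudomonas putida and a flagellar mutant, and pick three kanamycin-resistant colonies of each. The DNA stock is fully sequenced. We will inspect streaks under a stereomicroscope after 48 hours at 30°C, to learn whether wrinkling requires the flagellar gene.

The usual fear is missing late or subtle wrinkles, but two days and a stereomicroscope take care of that. Notice instead that the construct is verified before it enters the cells, and judged by its effect afterwards. Any change in between goes unseen so long as the marker survives.

Here, electroporation has been reported to rearrange pBBR1 plasmids with rup4959, whereas conjugation has not. Expect wild-type cells with an intact copy to wrinkle, but be prepared for smooth clones in either strain. I can't say how many, since the evidence is slight and the cause unknown. If they fall among your three mutant picks, the flagellar gene could wrongly appear necessary.

For an interpretable result, switch to triparental mating with a pRK600 helper, selecting on 25 µg/mL kanamycin and 100 µg/mL nitrofurantoin. Score at least 50 exconjugants of each strain. Should the mutant be smooth, sequence the plasmid recovered from it, cure it, and mate the original in again. If another 50 are also smooth, proceed to complementation.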